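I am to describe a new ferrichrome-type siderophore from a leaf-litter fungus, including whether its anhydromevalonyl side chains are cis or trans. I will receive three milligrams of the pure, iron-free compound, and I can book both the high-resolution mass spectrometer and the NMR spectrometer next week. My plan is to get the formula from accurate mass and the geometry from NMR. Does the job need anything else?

Geometry becomes awkward when there is too little compound for NMR and the answer has to come from fragmentation. The iron complexes of the cis and trans isomers do not appear to fragment differently. With only a trace, I would therefore fragment the iron-free [M+H]⁺ ion beside desferrirubin and desferrirhodin, looking for the hydroxyornithine loss of the trans standard or the dominant acyl losses of the cis one. Even a clear match would be provisional, and it could not prove that all three chains were alike.

But I will have three milligrams, already pure, and about one is enough for NMR. That assigns the geometry directly, and I need those spectra for the rest of the new structure anyway. Obtaining two standards and comparing their fragments would only give me a weaker answer to the same question.

My plan stands. I will take a tiny aliquot for accurate mass, dissolve the rest for one- and two-dimensional NMR, and assign the side chains from those spectra.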